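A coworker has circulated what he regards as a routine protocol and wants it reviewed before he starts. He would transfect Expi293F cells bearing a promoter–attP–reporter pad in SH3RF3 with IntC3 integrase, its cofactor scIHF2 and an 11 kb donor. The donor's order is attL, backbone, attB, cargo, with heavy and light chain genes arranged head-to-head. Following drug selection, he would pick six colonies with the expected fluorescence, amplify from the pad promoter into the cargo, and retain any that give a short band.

This is the standard test for attB joining attP, and it would have him throw away most of his targeted clones. With these cells, proteins and donor layout, the targeted clones that survive selection have predominantly recombined through attL and kept the entire plasmid. Backbone then separates his primers, and the short band cannot form.

The most important revision is to the expected map. Opening the donor at attL gives:

pad promoter–attP–backbone–attB–cargo–attL–pad reporter.

He should also draw whole-plasmid entry at attB and entry of a circle lacking backbone. Whether the enzyme prefers attL or attB inserts are subsequently lost is an open question, and the revisions hold either way.

Before picking colonies, he should test the selected pool with his existing pair and with a second pair running from pad promoter to backbone. He needs untransfected cells as a negative control and an integrant made with an attB-only donor as a positive for his original pair. Each product should be sized and sequenced, because his pair could yield a long product across the backbone.

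The outcome sets the next move:

- With attL junctions alone, he starts from the map above, remembering that an inserted circle of backbone alone would give that band too.
- With attB junctions alone, he adopts the attB maps and tests for backbone.
- With both, he types every clone both ways.
- With neither, he troubleshoots the primers and integrase and looks for random insertion.

Six colonies is also a thin margin, since only about a third of such colonies are targeted here. For each candidate, he should sequence both junctions, establish internal order by PCR, and assess copy number by Southern blot, using 20 μg of DNA and a fragment that runs into flanking genome.

I recommend that he add the backbone primer, plan on about two dozen colonies, and proceed.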